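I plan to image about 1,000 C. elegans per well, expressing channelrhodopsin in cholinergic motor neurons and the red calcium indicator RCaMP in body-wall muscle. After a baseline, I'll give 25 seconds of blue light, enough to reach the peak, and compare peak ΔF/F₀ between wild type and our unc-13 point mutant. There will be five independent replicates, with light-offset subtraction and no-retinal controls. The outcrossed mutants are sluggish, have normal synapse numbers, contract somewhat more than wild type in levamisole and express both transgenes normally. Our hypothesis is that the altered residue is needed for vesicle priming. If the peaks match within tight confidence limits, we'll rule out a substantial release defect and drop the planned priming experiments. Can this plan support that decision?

Your decision requires that a substantial release defect would have to lower the peak, so it helps to follow the signal from light to muscle. Blue light can alter the red signal directly, but your offset subtraction and no-retinal controls address that. Normal transgene expression and synapse numbers remove the obvious differences in drive and wiring, and five replicates of that size could well give tight limits.

What, though, sets the peak during 25 seconds of stimulation? Priming determines how many vesicles are ready to fuse and how quickly they are replaced. The ready pool can be spent in a fraction of a second, whereas your signal has many seconds to build, through muscle action potentials, calcium stores and an indicator with a limited range. A mutant releasing much less acetylcholine could climb more slowly and still reach the same ceiling. Sustained presynaptic calcium also speeds priming, which could partly conceal the very defect you propose. You might hope that prolonged stimulation would expose poor replenishment, but that could appear as a sag after the peak, which your comparison ignores.

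Then there is the levamisole result. Levamisole acts directly on muscle receptors, so stronger contraction suggests that the mutant muscle is more responsive, possibly in compensation for chronically weak input. It doesn't prove compensation, but it means you cannot assume that equal calcium reflects equal transmitter. Less release onto more sensitive muscle could give a matching peak even below saturation. The sluggishness fits that picture too, although it could have other causes.

Would shorter or dimmer pulses rescue the inference? They would reduce the ceiling problem, and a difference would be informative, but a match would still be confounded by muscle sensitivity. Tighter confidence limits would solve neither problem.

So the plan cannot support that decision. Matching peaks would show only that the mutant muscle reaches a similar calcium signal under strong, sustained drive. Keep the priming experiments, and measure the readily releasable pool with hypertonic sucrose while recording from voltage-clamped muscle. Divide the response charge by each genotype's mean miniature-event charge, so that greater muscle sensitivity cannot hide a smaller pool.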